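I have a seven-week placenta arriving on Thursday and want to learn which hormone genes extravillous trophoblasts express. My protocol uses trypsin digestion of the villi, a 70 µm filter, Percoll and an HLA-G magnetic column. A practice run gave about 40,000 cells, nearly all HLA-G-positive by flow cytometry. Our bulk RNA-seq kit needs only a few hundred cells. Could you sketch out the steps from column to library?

Since you need so few cells, collect them by hand. The column also retains syncytiotrophoblast fragments, which stain faintly for HLA-G and are rich in the very hormone transcripts you are asking about. Your cytometer may have gated them out or scored them as positive.

1. Keep the eluate on ice and view a Hoechst-stained sample by bright field and fluorescence. Measure the small, single-nucleus cells and the larger bodies containing roughly 5–15 nuclei.
2. Spread the suspension sparsely in a dish and micropipette only the small cells into a fresh tube. This step matters most. Collect some large bodies separately for a syncytial library.
3. Check the collected cells again. Seeing no fragments in 600 objects puts contamination below about 0.5% with 95% confidence.
4. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL cold PBS, spin again, aspirate and lyse.

Look for much lower CGB-family expression than in the syncytial library. Do not judge purity by CSH1 or PSG genes, because extravillous trophoblasts express CSH1 and several PSGs themselves.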